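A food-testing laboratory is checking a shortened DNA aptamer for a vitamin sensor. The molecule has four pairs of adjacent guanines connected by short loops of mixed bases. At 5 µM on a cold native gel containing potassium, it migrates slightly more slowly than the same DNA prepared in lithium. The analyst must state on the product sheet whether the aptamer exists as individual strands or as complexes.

Question 1. Does the lag justify writing "dimer"?

No. The route taken by the loops can slow a one-stranded, two-tetrad quadruplex until it runs behind unfolded DNA, where complexes also appear. With only this band, strand number stays open.

Question 2. Which measurements would separate the possibilities?

Start with imino NMR and transfer into D2O. Eight signals, several beyond 12.0 ppm and all lost immediately on transfer, indicate a two-tetrad monomer. Signals mainly under 11.7 ppm, some surviving overnight, indicate a multimer. Also record melting and refolding near 5 µM, at 295 nm and 0.2°C per minute. Hysteresis favours a multimer, though its absence is not proof of a monomer. These guides come from thymidine loops, and mixed bases may pair and change the fold, so check the structure by two-dimensional NMR.

Question 3. Would finding dimers at 500 µM explain the band?

Not necessarily. The dimer-to-monomer ratio is proportional to free monomer concentration, so it falls substantially at gel loading. Dilute the aptamer tenfold and, separately, the potassium tenfold. Signals whose share increases identify the monomer.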